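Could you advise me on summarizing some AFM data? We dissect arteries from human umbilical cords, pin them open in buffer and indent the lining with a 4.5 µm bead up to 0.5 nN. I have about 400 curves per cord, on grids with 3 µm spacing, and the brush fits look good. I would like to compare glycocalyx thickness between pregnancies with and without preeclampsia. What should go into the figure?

A quick average could show thinning when the real change is lost coverage. Dissected arteries have bare patches, and bare cells that stiffen under the bead produce convincing fits with spurious short lengths and high moduli. Medians will not rescue you.

Start from all the curves, even those whose modulus never levels off. Plot log brush length against the log of the Hertz modulus fitted near maximum load. Fit a mixture of two Gaussians, take the best of many initializations, and give each point its likelier label. The soft, long group is covered. Throw away the other group's lengths and grafting densities, and use its near-contact modulus for cell stiffness.

Give your figure two panels, with one point per cord. One shows the fraction covered, and the other shows geometric mean length at covered sites only.

The evidence for this is modest, comes from mouse aorta and lacks confirmation by staining. Since the software always finds two groups, check that yours visibly separate and that neighboring grid points tend to share labels.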